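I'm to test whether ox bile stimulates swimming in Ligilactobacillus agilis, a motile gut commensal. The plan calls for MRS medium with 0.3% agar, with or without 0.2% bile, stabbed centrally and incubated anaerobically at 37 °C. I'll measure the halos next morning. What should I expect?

The test substance will be mixed into my measuring device. If it changes how activity becomes signal, the reading can shift whatever the cells do. I remember that indomethacin dims the fluorescence used to follow an enzyme it inhibits, spoiling estimates of its potency.

Here the vulnerable part is the agar. Bile salts can soften 0.3% LB agar at only 0.1%, so I suspect a bias towards wider halos, which could fake stimulation or conceal inhibition. With a different medium and bile preparation, I can't be sure.

I'll check by comparing how far identical beads sink into sterile gels in a fixed time at 37 °C. Pre-exposed, washed cells on bile-free plates would escape any softening, but might recover before spreading. For the swimming claim, I'll film cells kept in broth with and without bile.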